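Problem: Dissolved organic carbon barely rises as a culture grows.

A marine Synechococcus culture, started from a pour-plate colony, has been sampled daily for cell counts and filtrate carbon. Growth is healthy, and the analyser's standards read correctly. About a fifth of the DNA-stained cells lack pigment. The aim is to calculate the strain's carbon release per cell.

**Likely cause:** Heterotrophs are consuming the released carbon. Another pour plate may not remove them, since they probably swim through the agar, and liquid dilution often leaves the cyanobacteria without support they need.

**Remedy:** Purify the strain before measuring again.

1. Transfer repeatedly in exponential growth, aiming for under 10% heterotrophs.
2. Seed 0.3% seawater agarose (Pro99 nutrients, 1 mM fresh sulfite, 6 mM bicarbonate) with 100,000 live Alteromonas/mL at 35°C.
3. Once it sets, add a 0.2 µm polyethersulfone filter, which blocks these helpers but permits chemical exchange. Immediately spot 10 µL portions containing 1.25, 2.5 or 5 cyanobacteria on average.
4. Leave in a laminar flow hood for 30–60 minutes, until completely dry, so contaminants cannot swim.
5. Seal, grow for four to six weeks, and pick many colonies from the sparsest spots.

**Verification:** Colony numbers close to cell input support clonality. Keep clones that leave marine broth clear for three days and show no unpigmented SYBR-stained cells, then repeat the carbon series. Success varies by strain, so change helpers if dilute spots fail.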